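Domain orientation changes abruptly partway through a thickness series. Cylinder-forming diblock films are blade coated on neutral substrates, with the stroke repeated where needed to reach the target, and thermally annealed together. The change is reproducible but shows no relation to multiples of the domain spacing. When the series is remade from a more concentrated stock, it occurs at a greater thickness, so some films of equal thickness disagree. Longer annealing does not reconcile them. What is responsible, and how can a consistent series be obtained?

The likeliest cause is the switch from one coating stroke to several. A more concentrated stock reaches a greater thickness in one stroke, which explains why the transition moves and why equally thick films disagree.

A second stroke can leave the first layer largely intact, even with the same solvent. On heating, domains probably form in each layer before the boundary heals, so each starts ordering like a thinner film and the two then join. In PS-b-PMMA this can favor upright or horizontal cylinders, depending on which block forms them. Established domains are hard to reorient, and a neutral substrate gives little driving force, so longer annealing doesn't help.

Check by replotting orientation against stroke count. Then make the same thickness with one stroke and with two, anneal them together and compare cross sections. Judge by orientation, since the layers can fuse without a seam. If stroke count doesn't sort the results, suspect drying rate, which also changes with concentration and wet thickness. Timing when the interference colors stop changing gives an easy comparison.

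For a consistent series, coat every film in a single stroke, setting thickness through concentration, blade speed or gap. Keep the solvent, stage temperature and airflow fixed, and overlap a few thicknesses wherever you change stocks. Strip or replace any film that comes out too thin.

If one stroke can't cover the range, spin coat the whole series, or give every film the same solvent vapor anneal, swelling enough to erase its coating history, before heating.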